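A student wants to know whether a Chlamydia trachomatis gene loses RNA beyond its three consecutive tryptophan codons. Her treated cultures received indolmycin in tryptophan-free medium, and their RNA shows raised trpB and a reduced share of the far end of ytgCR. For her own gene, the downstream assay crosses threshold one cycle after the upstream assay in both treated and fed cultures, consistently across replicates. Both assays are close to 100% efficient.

Each cycle doubles the product, so starting RNA is proportional to 2^(−Ct). Dividing downstream by upstream gives 2^(Ct5′ − Ct3′). Here that is 0.5 in both conditions, making the relative change 1.

That value would be inconclusive after medium withdrawal alone, which can trigger trpRBA and persistence without polarizing ytgCR. Her cultures, however, had tRNA charging blocked, and ytgCR responded in the same RNA. The ordinary reading therefore holds: her gene shows no detectable polarity under a treatment capable of producing it. Three consecutive tryptophan codons do not guarantee a response.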